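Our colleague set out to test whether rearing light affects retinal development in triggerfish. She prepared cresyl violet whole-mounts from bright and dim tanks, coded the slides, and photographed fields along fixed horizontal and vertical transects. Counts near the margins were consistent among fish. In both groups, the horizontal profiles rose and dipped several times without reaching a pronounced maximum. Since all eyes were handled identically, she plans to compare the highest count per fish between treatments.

Hold the comparison until every slide, still coded, has been checked for even staining along the horizontal meridian. Triggerfish have thick vitreous that can remain stuck there and keep dye from the densest cells. A low, broken profile with ordinary margins should be treated as a suspected artefact.

Identical handling offers no protection, since it can reproduce the fault in every eye. Losing half or more of the peak could conceal a treatment effect, and unequal losses could create one.

She should view central and marginal fields under the same illumination. A dip containing strongly stained, well-separated cells is a valid measurement. A washed-out field should be entered as missing. Where such fields overlap the expected streak, she needs another retina, as extra photographs will miss the same cells. She should remove its vitreous completely, sparing the cell layer, recheck the central band, and confirm uniform staining before counting.

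The profiles alone cannot prove that vitreous is responsible. If the dips return in clean, evenly coloured mounts, she can treat them as anatomy.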